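A marker is only known to be specific in the places where somebody has looked. That is what I take from today's reading.

A zebrafish reporter for heart pacemaker cells also faintly labels the heart's outer covering. In one double mutant, those covering cells gather on and in the atrial wall, so the pacemaker seems to have expanded when it is actually missing.

A mouse GFAP-CreER line, intended to delete genes in glia, also reaches a few cells lining skin vessels. With certain tumor suppressors deleted, these give rise to vascular cancers. A survey that stains only for the expected cell types misses them. In both cases it takes a second identifier to expose the extra population.

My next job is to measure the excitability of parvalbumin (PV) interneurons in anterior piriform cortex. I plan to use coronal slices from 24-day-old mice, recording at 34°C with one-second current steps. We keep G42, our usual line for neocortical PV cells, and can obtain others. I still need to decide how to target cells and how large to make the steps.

If I reach for G42, I will be trusting a reputation earned in another region, where any other cells it can mark may never have shown up. Its green cells could be my false pacemaker, and I would attribute their excitability to the PV class.

The reading can't tell me what those cells are like. That is a separate, known fact: piriform G42 cells are sparse, deep and not fast-spiking. They adapt, with about 450 MΩ resistance, 1.0 ms spikes and a maximum near 70 Hz. Unlike the skin vessel cells, they are no small minority of the label, so discarding a few oddities won't help.

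I will target with PV-Cre and confirm by PV staining. Near 75 MΩ, 50 pA steps should give about 4 mV. Any piriform G42 cells I record will get 5–10 pA steps, neocortical controls in the same slices, and a separate analysis.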